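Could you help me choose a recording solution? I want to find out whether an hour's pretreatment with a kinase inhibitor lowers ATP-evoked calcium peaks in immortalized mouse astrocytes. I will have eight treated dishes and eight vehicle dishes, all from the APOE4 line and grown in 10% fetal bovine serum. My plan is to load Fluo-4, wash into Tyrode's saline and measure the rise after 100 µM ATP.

Most people would start with ordinary saline, and here that is the right choice. Saline causes trouble when APOE3 peaks are being compared with APOE4 peaks, because a few minutes without serum raises the APOE3 response until the two match. All your dishes contain APOE4 cells, whose ATP peaks stay unchanged when serum is removed. Wash both groups into Tyrode's, record a baseline, apply ATP made up in Tyrode's and subtract the resting signal from the peak. Then compare inhibitor with vehicle, using one average per dish.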